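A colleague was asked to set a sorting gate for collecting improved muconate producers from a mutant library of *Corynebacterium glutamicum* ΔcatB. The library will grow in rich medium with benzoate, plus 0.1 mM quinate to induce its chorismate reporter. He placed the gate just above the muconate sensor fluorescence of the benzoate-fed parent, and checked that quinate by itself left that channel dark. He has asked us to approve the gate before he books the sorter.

The gate should be reset on parent cells given exactly the library's feed. Quinate cannot become muconate in this strain, yet even this small dose amplifies the response to benzoate. Ordinary cells could therefore cross his threshold and be collected as improvements. His dark control could not warn him, because it contained no benzoate response to amplify.

He should grow replicate parent cultures with no addition, benzoate (A), quinate (B) and both, keeping doses unsaturated and watching growth. From the per-cell means, he should calculate E = (F_AB − F_B)/(F_A − F_none). A value reliably above 1 confirms enhancement, and the doubly fed population supplies the proper gate.

If the screen needs independent channels, he could rebuild in ΔqsuB. That deletion blocks the diversion of quinate carbon to protocatechuate and removes the boost. He would then repeat the four feeds and recalibrate both reporters, since the chorismate response rises.

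The effect is known only from fluorescence, and no standard correction factor exists. Sorted clones need HPLC or LC-MS before anyone calls them better producers.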